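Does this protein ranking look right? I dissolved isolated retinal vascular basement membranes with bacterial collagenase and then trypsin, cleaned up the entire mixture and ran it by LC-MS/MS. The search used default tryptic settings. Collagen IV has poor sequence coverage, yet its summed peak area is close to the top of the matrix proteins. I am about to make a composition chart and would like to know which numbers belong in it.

Use the peak areas, and keep collagen IV in the chart. Your ranking is what this preparation should give.

People often reason that collagenase destroys collagen, so any remaining hit must be minor. The search does miss the chopped triple helix, but coverage only tells you how much of a chain was seen. A short region can produce a great deal of signal. Here that region is probably the NC1 domain, which resists collagenase and stays in the whole digest. This explanation has not been tested directly, so map your strongest peptides to see whether they fall there.

For the chart, exclude cellular contaminants, divide each protein's area by the total matrix area, and multiply by 100. Show both chains and family totals. In human retinal vessels, expect collagen IV to contribute around an eighth to a fifth, though it need not come first. As a rough check, α1 should have about double the area of α2.

Label the axis as share of matrix signal, since true collagen content may be higher.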